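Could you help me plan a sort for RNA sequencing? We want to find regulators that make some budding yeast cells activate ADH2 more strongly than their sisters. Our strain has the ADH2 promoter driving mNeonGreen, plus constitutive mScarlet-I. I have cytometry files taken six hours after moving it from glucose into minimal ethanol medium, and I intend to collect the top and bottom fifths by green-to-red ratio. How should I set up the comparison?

Change the readout before sorting, or you may end up sequencing acidic versus less acidic cells. This shift strongly acidifies a subset, dimming mNeonGreen while sparing mScarlet-I despite their similar commonly quoted pKa values. Your bottom gate could fill with cells whose promoter activity is ordinary.

Rebuild with the ADH2 promoter driving mScarlet-I as the only red protein, and verify induction. Among unbudded singlets, sort on red height divided by forward-scatter height. First confirm that a separate constitutive red strain gives one peak by that measure after the shift. Then sequence high and low fractions from independent cultures.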